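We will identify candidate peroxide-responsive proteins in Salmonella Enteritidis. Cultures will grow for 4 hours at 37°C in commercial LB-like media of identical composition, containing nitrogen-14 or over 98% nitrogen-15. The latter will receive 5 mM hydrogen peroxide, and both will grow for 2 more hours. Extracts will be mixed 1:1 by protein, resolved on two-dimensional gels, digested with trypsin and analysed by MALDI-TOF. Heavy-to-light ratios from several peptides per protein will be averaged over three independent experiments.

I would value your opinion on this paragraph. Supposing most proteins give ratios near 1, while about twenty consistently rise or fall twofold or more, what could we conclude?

Mixing the extracts before separation is a strength, because the light and heavy forms of each protein share the same gel spot, digestion and measurement. Agreement among several peptides and three independent experiments makes random error an unlikely source of twofold changes.

Peroxide is always given to the heavy culture, so it is worth asking whether the label could be responsible. To do so, nitrogen-15 or its medium would have to change particular proteins at least twofold. The media have the same composition, and the extra neutron has only slight effects on reaction rates, far smaller than the stress imposed by 5 mM peroxide. A general labelling or mixing bias would also shift most ratios together, whereas yours centre on 1. A label swap is therefore not needed to draw your conclusion.

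You could conclude that these twenty or so proteins are sound candidates for peroxide responsiveness, directly or through the accompanying growth slowdown. Their relative abundance rises or falls after two hours of exposure, while most proteins resolved on the gels change little.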